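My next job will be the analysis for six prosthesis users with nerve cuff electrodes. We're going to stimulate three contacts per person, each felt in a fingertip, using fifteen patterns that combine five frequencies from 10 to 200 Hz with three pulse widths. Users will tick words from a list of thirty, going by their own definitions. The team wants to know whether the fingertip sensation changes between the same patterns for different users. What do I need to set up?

I should compute distances between patterns within each user's answers, then correlate those distances across users. People tick different words for the same stimulation. If one goes from "flutter" to "vibration" just where another goes from "twitch" to "electric," a word-by-word correlation misses their common boundary. Subtracting each word's baseline won't rescue it, because the changes remain in separate columns. Over a range this wide, I'd expect words to share under a fifth of their variance between users, while distances share most.

I'll ask for 20 presentations per pattern and contact, in pseudorandom order, with any number of ticks allowed. I'll drop unfelt trials, along with patterns unfelt on over a quarter of presentations. Then I'll build a pattern-by-word table of proportions for each user and contact. If I want to consolidate correlated words, I can run principal component analysis per user and keep 95% of the variance.

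The essential calculation is d(a,b) = √Σₖ(x(a,k) − x(b,k))², where a and b are patterns and x holds the proportions or component scores. To combine a user's contacts, I'll divide each distance matrix by its maximum and average the three. If all fifteen patterns survive, that leaves 105 unique distances without the diagonal, whose zeros would match regardless. I'll calculate Pearson's r on corresponding distances for every pair of users. A high value means their descriptions change in the same places, though what they feel could still differ.

Our frequencies cross the sharp change between 20 and 50 Hz, which might supply much of that agreement. So I'll compare both word and distance correlations with shuffled pattern labels, across the whole set and inside each cluster. If distances beat words and chance only across the whole set, I'll report a shared split. If they also win inside clusters, I'll report shared fine structure.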